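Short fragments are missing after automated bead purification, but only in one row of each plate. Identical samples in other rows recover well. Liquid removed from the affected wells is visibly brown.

The robot is very likely aspirating beads in that row, taking the bound DNA with them. Confirm by putting the brown waste on a magnet, where it should clear and form a pellet. Keep those beads, since washing and eluting them may rescue the sample.

Check these in order, using beads and mock samples:

1. Check the magnet and plate seating. A raised edge or displaced magnet gives weak or misplaced pellets. Pause before aspiration, and if that row is still cloudy, reseat the plate or swap the magnet.
2. Check the channel serving that row. If the wells clear but the tips draw up beads, suspect a bent channel, poorly seated tip or wrong height. Realign it, or remove the liquid by hand to confirm.
3. Make aspiration gentler. Marginal settings can fail in just one row, so allow at least five minutes on the magnet, aspirate at about 10 to 20 µl per second and leave 5 µl behind after binding.

Bead loss usually affects all sizes. If short fragments are still missing once the waste is clear, check that channel's bead and isopropanol volumes, because underdelivery raises the size cutoff.

Verify the fix with a small-fragment ladder across all rows. Until it passes, leave that row empty or process it manually.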